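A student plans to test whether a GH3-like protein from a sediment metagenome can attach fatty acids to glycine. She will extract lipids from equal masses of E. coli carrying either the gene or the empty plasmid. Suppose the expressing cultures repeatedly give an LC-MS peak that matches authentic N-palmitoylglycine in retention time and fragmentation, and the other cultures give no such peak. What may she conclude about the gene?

A lipid peak appears when product is made, survives, and is extracted and detected. A blank can come from failure at any of these steps, so it cannot prove inactivity. Indeed, a GH3-like enzyme can show nothing in living E. coli yet work in supplemented lysate, which is why blank candidates deserve lysate assays with palmitate and the expected hydroxy acid. Here, an identified product is present and the control lacks it, so every step worked. She should accept that the gene confers glycine acylation in E. coli and continue screening in cells.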